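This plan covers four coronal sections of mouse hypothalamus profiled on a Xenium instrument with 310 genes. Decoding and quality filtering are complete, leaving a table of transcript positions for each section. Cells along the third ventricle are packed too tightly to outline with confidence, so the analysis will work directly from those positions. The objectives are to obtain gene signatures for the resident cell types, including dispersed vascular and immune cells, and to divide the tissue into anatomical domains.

The decisive step is to select a bin width at which components still represent groups of genes. We will sum transcripts into square bins and separate their signals by independent component analysis (ICA). Because ICA handles mixtures, bins near 40 µm can recover dispersed cell types. Bins matched to cell diameter can instead produce single-gene components, probably because they hold too few transcripts for markers to covary.

1. Build grids at 10, 20, 30, 40, 60 and 90 µm, and remove bins containing fewer than five transcripts.
2. Normalize each grid with sctransform, retain every gene, and request about 100 components from FastICA. Extra components can be merged, but too few leave signals combined.
3. Orient each component so that its most extreme weight is positive, and keep it if its kurtosis exceeds 3.
4. For each component, calculate z = (loading − mean loading) / standard deviation of loadings. Its contributors are the genes with |z| ≥ 3.
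5. Graph the share of components with exactly one contributor, and the share with three or fewer, against width.
6. Select a width well clear of the steep rise at small sizes that still resolves the hypothalamic nuclei. Wider bins give fewer, coarser clusters.
7. Annotate components from their contributors and maps, verifying that microglia and endothelial cells each appear with several coherent markers. Merge duplicates, and remove artifacts, uninterpretable components and those limited to a few bins. Roughly 60 to 80 may remain.
8. Cluster bins on the retained components. Clusters may be neighborhoods, so read individual cell types from component weights.

Kurtosis, reproducibility and marker purity will not decide the width, since all can look favorable in nearly empty bins. The 40 µm starting value rests on limited evidence, so any new tissue or panel will get its own sweep. Questions about individual cells will require segmentation.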